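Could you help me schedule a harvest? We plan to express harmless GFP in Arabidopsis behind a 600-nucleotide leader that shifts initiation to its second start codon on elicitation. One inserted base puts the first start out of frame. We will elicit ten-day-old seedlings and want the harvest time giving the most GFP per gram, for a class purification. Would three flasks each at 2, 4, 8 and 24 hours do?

Your cassette has an off state resting on one small change, and such measures often leave some activity behind. In the retina, a standard blocking cocktail can leave the darkness pathway partly working, probably through incompletely blocked receptors, and its signal gets credited to something else. Here, ribosomes probably slip past the first start at rest, so expect some GFP before elicitation. Anyone needing silence would combine the frameshift with a strong Kozak context at that start and about 15 spacer nucleotides, since neither addition suffices alone.

You, however, want total yield. GFP made before treatment purifies just as well as GFP made afterwards, and the richest harvest is the richest whatever its origin. Keep the cassette as designed, run your twelve flasks, and choose the time with the highest mean yield.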